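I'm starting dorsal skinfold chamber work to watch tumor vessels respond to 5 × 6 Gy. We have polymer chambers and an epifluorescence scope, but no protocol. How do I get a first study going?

Start with a pilot of about six mice, and plan around the chamber's useful life of two to three weeks. Tumor growth and five daily fractions will leave roughly a week of follow-up.

1. Get animal approval and learn the surgery from a lab that does it routinely, practicing on cadavers first. Use mice of at least 22 to 25 g, which carry chambers better.
2. On day 0, implant aseptically with anesthesia, warmth and analgesia. Depilate, transilluminate the fold to position the vessels, remove a 10 to 12 mm circle of skin from one side, and cover with saline and a coverslip. Overtightened screws are a common cause of failure.
3. On day 2 or 3, exclude inflamed or poorly perfused chambers, then implant a 0.5 to 1 mm tumor fragment or about 200,000 cells in a few microliters. MC38 in C57BL/6 works, while 4T1 in BALB/c avoids skin pigment.
4. Take baselines around days 8 to 10, once tumors are perfused and 2 to 4 mm across. Inject 50 to 100 µL of 2.5% FITC-dextran intravenously, using 2 MDa for anatomy or 70 kDa for leakage. Capture a 4× map and 20 second videos of three to five fields at 10×, keeping the mouse at 37°C and the light low.
5. Give 6 Gy daily with the body shielded. Have a physicist check the dose with film in a spare chamber, because thin tissue and coverslips alter it. Give shams identical anesthesia.
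6. Reimage the same fields after fractions one, three and five, then every two or three days. Measure perfused vessel density, diameter and tumor area. Set endpoints for weight loss, necrosis and chamber tilt.

Use the pilot's variability to size the main study, expecting roughly eight to ten per group plus 25% for chamber losses. Epifluorescence mainly shows superficial vessels, so borrow a two-photon or OCT system if you need the tumor core.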